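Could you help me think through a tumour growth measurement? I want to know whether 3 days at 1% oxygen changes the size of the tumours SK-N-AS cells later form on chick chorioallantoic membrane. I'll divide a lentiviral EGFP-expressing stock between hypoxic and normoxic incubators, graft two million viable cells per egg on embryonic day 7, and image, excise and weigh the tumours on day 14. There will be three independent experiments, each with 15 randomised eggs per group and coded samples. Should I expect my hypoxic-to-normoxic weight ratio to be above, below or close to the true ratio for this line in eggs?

A lentiviral EGFP cassette integrates into the genome and is passed to daughter cells, so splitting one labelled stock gives both incubators the same mixture of insertion sites and expression levels. After grafting, both groups grow for seven days under the same conditions, and what differs is whatever the cells carry over from their three days of preconditioning.

The label is worth a moment's thought, since heavy EGFP expression can put a small burden on cells. However, if it slowed growth by, say, 10% in both groups, that factor would cancel in the ratio. To shift your result, it would have to affect previously hypoxic cells substantially differently from normoxic ones, and there is little reason to expect that from a generally well tolerated cytoplasmic protein. EGFP does need oxygen to become fluorescent, but it matures within hours of reoxygenation, and your endpoint is weight a week later.

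You should therefore expect a ratio close to the true one, with no predictable bias in either direction. Grafting equal numbers of viable cells accounts for differences in cell yield, while randomisation and coding protect against egg variation and selective trimming. Tumour weights on the membrane scatter widely, and some eggs will be lost, so individual experiments may land on either side. Analyse log weights with experiment as a block, and report the ratio and its confidence interval alongside embryo survival and tumour take.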